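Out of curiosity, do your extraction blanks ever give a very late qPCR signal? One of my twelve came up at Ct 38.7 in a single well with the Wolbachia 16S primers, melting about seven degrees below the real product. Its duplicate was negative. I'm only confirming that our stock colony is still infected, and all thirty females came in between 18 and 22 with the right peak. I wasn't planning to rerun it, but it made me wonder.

An occasional very late signal in a blank is common, and I wouldn't rerun this either. A single well at Ct 38.7, with a negative duplicate and a melt about seven degrees too low, is almost certainly primer dimer or another nonspecific product. With no template to compete for them, primers sometimes amplify each other in the last few cycles. Real Wolbachia carryover would melt at the same temperature as your samples.

Your females came up more than 16 cycles earlier, roughly a hundred-thousand-fold difference at good efficiency, and all had the right peak. Even true contamination at that level couldn't explain them, so the colony is still infected. Record the well as a late nonspecific signal with its Ct and melting temperature.

On future runs, I'd only take notice in these cases:

- If a blank shows the correct melt peak, especially in both duplicates, replace the water and primer aliquots. A no-template control will tell you whether it entered during extraction or PCR setup.
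- If the low-melting product becomes frequent or creeps into the low 30s, try a lower primer concentration or an annealing temperature a degree or two higher.

For routine colony checks, requiring the correct peak and a Ct below about 35 makes wells like this easy to score.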